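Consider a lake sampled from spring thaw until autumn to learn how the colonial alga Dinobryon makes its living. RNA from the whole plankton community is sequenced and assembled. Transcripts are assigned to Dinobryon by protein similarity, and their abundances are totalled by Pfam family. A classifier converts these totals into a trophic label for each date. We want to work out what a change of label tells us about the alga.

Let a(t) be transcript t's abundance, and let k(t,D) equal one if database D assigns it to Dinobryon, and zero otherwise. Summing over transcripts in family f gives x(f,D) = Σ a(t)k(t,D).

A zero can therefore mean either silence or a reference gap. Because the classifier sees only x, changing D can change its label, while resampling reads leaves the gaps intact.

So recompute x with a second database, holding settings fixed, and classify again. Retain a predicted shift only if both versions show it and each bin's photosynthetic and catabolic pathway expression fits.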